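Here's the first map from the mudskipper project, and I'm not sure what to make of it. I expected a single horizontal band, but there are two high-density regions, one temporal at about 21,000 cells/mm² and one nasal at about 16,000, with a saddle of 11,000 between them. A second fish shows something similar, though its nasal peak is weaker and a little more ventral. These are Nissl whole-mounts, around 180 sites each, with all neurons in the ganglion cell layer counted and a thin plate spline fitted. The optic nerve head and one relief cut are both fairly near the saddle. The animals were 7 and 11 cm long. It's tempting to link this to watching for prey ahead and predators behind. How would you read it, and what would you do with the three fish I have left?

I'd read it as a horizontal band with a temporal area and a possible nasal one. The saddle is the doubtful part, since the nerve head, its converging axons and the cut can all lower counts. Leftover vitreous might too, as it can cling centrally and weaken staining, making a continuous band look broken. Compare the saddle and peaks with the periphery: true low density shows well-stained, widely spaced cells.

Plot the raw counts, drop damaged, faint or obscured sites, and refit at several smoothing levels. Two peaks that survive in both fish are probably real if staining is even, though the ventral shift could just be mounting rotation.

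For the remaining fish, mark dorsal before enucleating, record body length and lens diameter, clear the vitreous thoroughly without scraping, cut away from the band, and halve the grid spacing across it. Section one spare eye to check for stacked cells, and retrogradely label one fish if possible, since displaced amacrines contribute to your counts.

Prey ahead and predators behind fits the geometry, but keep it as a hypothesis with such mobile eyes.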